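Dear colleague,

Motor proteins sit every 80 Å along a microtubule, giving a diffraction line that microscopists use to judge coverage. Let the motors sway, and the line fades although they remain attached. The measurement needs orderliness as well as attachment.

Mycobacterial geneticists have similar trouble. A gene that can be deleted only with a backup copy present looks indispensable, yet cells sometimes thrive once the backup is removed. Possibly it only helped them survive the deletion procedure. Both tests ask for more than the experimenter meant to ask, which brings me to your plan.

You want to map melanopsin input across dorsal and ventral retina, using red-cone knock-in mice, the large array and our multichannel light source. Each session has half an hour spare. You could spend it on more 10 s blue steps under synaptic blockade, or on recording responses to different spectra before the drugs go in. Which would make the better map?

Take the second. Blockade asks a cell to have melanopsin and also to fire on that alone, your equivalent of staying orderly or surviving selection. Weak currents probably can't manage it, however often you repeat the step. You might map only a third of the putative cells, probably mostly M1, and mistake regions rich in other types for empty ones.

Use the spectra to classify cells. Make them melanopsin-high and melanopsin-low, equal for both cone opsins, and both rod-saturating. Interleave ten steps of each, and require a late excess for the high spectrum with no matching excess at onset. Not every lab sees the same benefit, so check yours against melanopsin knockouts. Keep your original blockade run too, since the tests can catch almost different sets of cells, and map every unit that passes either.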